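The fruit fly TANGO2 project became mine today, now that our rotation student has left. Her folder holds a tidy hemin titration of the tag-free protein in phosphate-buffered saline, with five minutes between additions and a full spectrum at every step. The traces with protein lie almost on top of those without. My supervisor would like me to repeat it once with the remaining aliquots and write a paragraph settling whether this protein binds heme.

What would a repeat tell me? Every point would again be a brief exposure to ferric heme. A TANGO2 relative can go four hours or longer before a Soret band emerges, and reducing conditions can give a bigger band sooner. There is little to go on for flies, so I should vary time and reductant before concentration.

I'll move the protein into 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl, then mix it with fresh hemin at 10 µM each. The essential pair is one tube with 5 mM fresh DTT and one without, wrapped in foil at 20 °C for six hours. I want spectra at mixing, after half an hour and then on each hour.

Could DTT fool me? It can change heme unaided, so each condition needs hemin alone and protein alone, equally old and buffer-corrected, for subtraction.

If something builds near 412 nm, I'll redo her titration in individual tubes held until the plateau time and seek independent confirmation. For now, my paragraph can only say that a short assay without reductant showed no peak.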